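Animal cells swell by roughly a tenth to a fifth early in mitosis. Solutes probably enter with the water and register when a cell is weighed, so reading all of its mass gain as biosynthesis exaggerates production.

An antibody used to blot DNA:RNA hybrids also recognizes double-stranded RNA. Leftover RNA can therefore darken a spot that gets reported entirely as hybrid. Neither signal belongs solely to the thing it is named for.

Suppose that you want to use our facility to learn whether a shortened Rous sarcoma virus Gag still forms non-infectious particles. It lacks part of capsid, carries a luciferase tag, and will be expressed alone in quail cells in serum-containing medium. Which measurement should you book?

Reading luminescence from pelleted medium is tempting, but it sums every source of tagged protein. Unwanted sources raise such sums, and a blank lacking them corrects nothing. Here, Gag on membrane debris could contribute as the solutes and RNA do, making a failed construct seem successful.

We haven't evidence that your construct does this. However, an HIV-1 Gag capsid deletion can pellet strongly without making recognizable particles, probably on shed membrane. Please book thin-section electron microscopy before describing the missing region as dispensable. Bring cells fixed at harvest from independent transfections, with full-length and empty-vector controls, and keep the pellets for imaging if results conflict. A competent construct should show round buds and released shells. With luminescence alone, report pelletable Gag and leave particle formation undetermined.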